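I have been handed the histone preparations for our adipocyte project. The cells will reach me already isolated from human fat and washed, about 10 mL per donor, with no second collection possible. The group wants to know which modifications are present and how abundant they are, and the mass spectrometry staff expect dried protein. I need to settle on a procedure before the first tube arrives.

My instinct is to make nuclei first, but what would that buy me? These cells are more than 95% fat, so there is probably little cytoplasmic protein to lose. Acid will drop out most nonbasic proteins anyway, and oil floats just as well afterwards. Meanwhile, I could end up with only a third to a half of the protein. So the acid goes on whole cells.

I'll drain them, add 0.33 M sulfuric acid and give five strokes in the Dounce right away. Ten minutes at 250 × g will let me pull off the oil. I must keep both layers underneath, since either could hold histones. They get resuspended together, rotated for two hours and spun for an hour at 100,000 × g, all at 4°C. Then I'll precipitate the supernatant with 25% trichloroacetic acid, hoping for around 100 µg that is roughly two thirds histone.

The evidence is slim, and no acid volume is established. I'll begin at one packed-cell volume and blot H3 and H2B in cells and extract, loading by cell equivalents, because matching protein would hide losses.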